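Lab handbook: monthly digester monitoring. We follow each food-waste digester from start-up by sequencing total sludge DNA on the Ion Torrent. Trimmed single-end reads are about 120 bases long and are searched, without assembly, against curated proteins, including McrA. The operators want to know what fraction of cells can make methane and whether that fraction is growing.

1. Search mcrA, mcrB and mcrG separately, after confirming their co-occurrence and copy numbers in reference genomes. On any instrument, fragments this short may match proteins with other functions, so one gene can read severalfold high despite curation.

2. For each gene, divide hits by length and by mean copies per carrier, then by the mean hits per length of several universal single-copy genes. Required partners should give equal fractions, within counting error and single-copy scatter.

3. List best-hit lineages by gene, and recalculate with those supported by all three. A lineage abundant for only some subunits is suspect.

4. Tighten the identity cutoff for any gene in excess, and search its reads against a general database. False matches are only the likely cause, since sparse references can also depress the lowest gene.

5. Announce growth only when all three rise. Background can hide or reverse a trend while methanogens are scarce, and two genes can share it.

6. If they still disagree, send all three estimates, provisionally favoring the lower, taxonomically plausible ones. These describe genetic potential only.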